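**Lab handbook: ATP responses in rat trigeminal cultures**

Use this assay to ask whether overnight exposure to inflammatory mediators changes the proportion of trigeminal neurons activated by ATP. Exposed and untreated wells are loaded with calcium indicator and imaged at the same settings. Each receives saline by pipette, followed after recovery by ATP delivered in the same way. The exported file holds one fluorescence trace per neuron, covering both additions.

Pipetted saline is a mechanical stimulus, and sensitized neurons may respond to it. If about a tenth do, the saline mean + 3 SD approaches a full response and hides ATP responders.

1. Calculate ΔF for each addition as smoothed peak minus preceding baseline, so earlier drift is excluded.
2. Before comparing groups, pool untreated saline responses and fix C above their noise but below clear ATP responses. This keeps the boundary independent of treatment. If noise and signal overlap heavily, this procedure is unsuitable.
3. Score ATP responses in each well against **min(saline mean + 3 SD, C)**. This is the essential step, because it follows local noise while limiting inflation by real signals.
4. Report the percentage with saline ΔF above C separately, since it measures mechanical sensitivity.
5. Repeat among saline-negative cells, a selected subset, and confirm with an antagonist, because ATP delivery also disturbs cells.
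6. Vary C and inspect noisy wells for false positives. The rule comes from one culture system and needs checking in ours.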